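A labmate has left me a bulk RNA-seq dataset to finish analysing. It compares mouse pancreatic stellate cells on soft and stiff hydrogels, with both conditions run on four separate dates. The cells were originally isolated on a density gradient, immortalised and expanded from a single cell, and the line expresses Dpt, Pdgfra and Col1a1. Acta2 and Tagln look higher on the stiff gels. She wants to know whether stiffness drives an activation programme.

I should run the standard differential expression analysis and interpret it as a response to the substrate. I did pause at the gradient, since primary mouse preparations made that way can carry plenty of mesothelial cells while looking clean by retinoid and lipid staining. In such a mixture, a gel that favoured one population could mimic a change in gene expression. But this line descends from one cell, and its Dpt expression supports a fibroblast identity. No co-isolated second population remains to shift in proportion, so extra sorting would gain nothing.

I'll check library quality and sample clustering, filter genes with very low counts, and fit DESeq2 with date and stiffness as terms. I'll report fold changes at a 5% false discovery rate, then see whether contractile and matrix genes rise together with Acta2 and Tagln.

If they do, I'll tell her that stiffness promotes activation in this line. The write-up will say that the replicates are separate cultures of one immortalised clone, so primary cells could respond differently.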